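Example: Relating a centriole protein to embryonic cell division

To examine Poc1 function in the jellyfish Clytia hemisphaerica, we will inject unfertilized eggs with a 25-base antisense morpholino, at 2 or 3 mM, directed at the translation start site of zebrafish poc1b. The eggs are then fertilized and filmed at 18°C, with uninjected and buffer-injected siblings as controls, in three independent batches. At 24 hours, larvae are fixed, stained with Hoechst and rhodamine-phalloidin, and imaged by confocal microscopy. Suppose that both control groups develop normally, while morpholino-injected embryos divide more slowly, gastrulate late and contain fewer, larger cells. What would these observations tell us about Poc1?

Let's follow the morpholino from the tube. Its sequence complements the start region of zebrafish poc1b. We inject it into a Clytia egg, where it stays chemically stable and is divided among the daughter cells. To block translation, it must now pair with nearly all 25 bases around the Clytia Poc1 start codon.

Could conservation provide that match? The protein is conserved, but untranslated sequence and synonymous positions diverge freely, and these lineages separated over 500 million years ago. Roughly four or five mismatches usually cripple a morpholino, and we would expect many more. Poc1 mRNA therefore almost certainly keeps being translated, and maternal protein remains as well.

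Where does the oligo go instead? It stays free or binds partly matching RNAs and other cell components. Injecting a 2–3 mM stock makes nonspecific toxicity plausible, and neither control contains any oligo, so neither tests for it.

Finally, we count nuclei and cell outlines. Anything that slows cleavage leaves fewer, larger cells and delays gastrulation. True Poc1 loss could do that too, but neither stain measures Poc1 or centrioles.

These observations would therefore tell us essentially nothing about Poc1. We would most likely be seeing toxicity or off-target effects. We should align the oligo against the Clytia transcript, then design one against Clytia's own start region. We would titrate it alongside a dose-matched mismatch control, confirm protein loss, and seek both a matching phenotype from a second non-overlapping oligo and rescue with morpholino-resistant Poc1 mRNA.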